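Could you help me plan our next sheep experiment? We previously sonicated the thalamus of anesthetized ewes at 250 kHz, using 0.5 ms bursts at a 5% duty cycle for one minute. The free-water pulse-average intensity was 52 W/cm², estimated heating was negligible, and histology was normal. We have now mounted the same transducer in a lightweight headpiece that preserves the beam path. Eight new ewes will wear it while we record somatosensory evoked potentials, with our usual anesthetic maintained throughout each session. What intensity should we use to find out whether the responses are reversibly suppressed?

Keep your existing intensity. Established settings become a problem when they are delivered to awake sheep, which may shake their heads or move suddenly despite negligible heating and normal histology. Those animals need brief individual tests and often end up near a third of the original intensity. Your ewes will be anesthetized throughout, so you can proceed as usual.

1. Check the mounted transducer's output with a hydrophone in degassed water, confirming that the headpiece has not altered the beam.
2. Estimate the in situ spatial-peak pulse-average intensity by multiplying the free-water value by skull intensity transmission. For sheep at 250 kHz, this is about 52 × 0.26, or 13.5 W/cm². Multiplying by the 0.05 duty cycle gives a temporal average of about 0.68 W/cm².
3. Position the headpiece using each ewe's imaging, clip the wool, and apply coupling gel without trapping air.
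4. Let anesthetic depth and body temperature stabilize, since both affect evoked potentials. Record baseline responses to a fixed stimulus on each hind limb.
5. Deliver your established one-minute sonication, and keep recording afterward to follow recovery.
6. Include off-target sonication at the same intensity and a no-ultrasound condition. Randomize their order, and let responses return to baseline between runs.
7. Express response amplitude as 100 × (amplitude − baseline) / baseline, and compare conditions within each ewe. Look for a reversible decrease in responses from the limb opposite the sonicated thalamus that is absent in both controls.

Continue your normal physiological monitoring and tissue safety checks. Lowering the intensity to a level chosen for awake animals would only make this experiment harder to compare with your earlier work.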